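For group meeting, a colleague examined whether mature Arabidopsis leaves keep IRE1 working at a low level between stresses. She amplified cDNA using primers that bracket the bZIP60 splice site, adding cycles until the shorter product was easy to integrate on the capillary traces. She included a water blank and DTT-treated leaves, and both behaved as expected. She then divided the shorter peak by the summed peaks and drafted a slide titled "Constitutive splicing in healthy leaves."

The slide's conclusion is not yet supported. Her controls show that the reagents are clean and that strong splicing is detectable, but neither shows what unspliced template gives by itself. With this hairpin-containing amplicon, it can give a faint, repeatable peak at precisely the spliced position, enough to explain everything she saw in healthy leaves.

The essential repair is to repeat the PCR with genomic DNA replicates on the same plate and capillary run, approximately matching the leaves' unspliced input, and subtract that background. Its size must be measured in her own assay. An IRE1 double mutant would also cover reverse transcription artifacts.

Her extra cycles may also have saturated the longer product, inflating the ratio. If dilutions reveal no conditions where both peaks are linear, she should use a spliced RNA standard curve. Copies per microgram then equal interpolated copies times cDNA dilution, divided by micrograms of RNA, minus genomic background in the same units.

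Unless the leaves exceed the mean background by three standard deviations, the slide should read "No splicing detected above background."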